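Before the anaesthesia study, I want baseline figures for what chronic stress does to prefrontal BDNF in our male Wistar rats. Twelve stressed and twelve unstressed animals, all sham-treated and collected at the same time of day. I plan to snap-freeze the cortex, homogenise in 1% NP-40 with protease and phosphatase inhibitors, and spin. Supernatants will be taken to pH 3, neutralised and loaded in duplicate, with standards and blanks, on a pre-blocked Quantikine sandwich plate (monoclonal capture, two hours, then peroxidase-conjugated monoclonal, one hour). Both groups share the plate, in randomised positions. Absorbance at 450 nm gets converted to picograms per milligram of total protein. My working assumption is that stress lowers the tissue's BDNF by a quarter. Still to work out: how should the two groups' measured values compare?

Let's start with what this kind of plate was built for: serum, plasma and culture medium. It relies on BDNF being soluble, accessible and recognisable. Mature rat BDNF has the human sequence, our detergent and spin give us a soluble extract, and acidification helps release bound BDNF. Recovery may be incomplete, but losing the same fraction from both groups leaves their ratio intact.

Brain extract also brings many proteins that serum lacks, so could the antibodies bind those and bury our difference? Suppose true BDNF falls from 100 to 75. To halve that apparent drop, we would need a background of 100, as large as the control signal itself. A background of 10 gives us 85 over 110, still a 23% fall. An unrelated protein would have to stay on a blocked, washed plate and also retain the detection monoclonal, so a large false signal is unlikely. ProBDNF may contribute a little, but probably too little to change the comparison.

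If your assumption holds, we should see the stressed group average about 75% of the unstressed group in picograms per milligram of protein, with some overlap between individual rats. We can run the plan as written.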